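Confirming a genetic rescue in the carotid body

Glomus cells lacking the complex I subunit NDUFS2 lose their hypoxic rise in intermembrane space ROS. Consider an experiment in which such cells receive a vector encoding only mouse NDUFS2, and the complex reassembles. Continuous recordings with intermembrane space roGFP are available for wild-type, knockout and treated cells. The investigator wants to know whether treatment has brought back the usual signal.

The existing recordings answer this question. A matrix probe becomes necessary when a different, matrix-facing enzyme, such as yeast NDI1, takes over, because it can reverse the matrix response while the intermembrane space looks normal. Here the mouse subunit rebuilds native complex I, so no new source has been introduced. Calculate background-subtracted R = F400/F484 for each cell, and subtract the baseline value from the value at the end of hypoxia. A reversible increase resembling wild type, and largely absent from knockouts, supports restoration of the usual signal.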